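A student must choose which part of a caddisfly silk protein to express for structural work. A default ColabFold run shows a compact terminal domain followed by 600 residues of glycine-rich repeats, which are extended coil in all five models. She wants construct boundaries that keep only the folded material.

**Can she drop the repeats now?**

No. The default MMseqs2 search can leave low-complexity repeats almost unaligned, producing coil in every model that shares the alignment.

**What should come before choosing boundaries?**

She should count non-gap sequences at each residue, search the unmasked sequence with Jackhmmer against UniRef90, small BFD and MGnify, confirm that the repeats gained depth, and predict again. Depth can rise hundreds of times.

**What would change her design?**

A fold recurring across models and runs would justify a repeat-containing construct to test that unproven, alignment-dependent hypothesis.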